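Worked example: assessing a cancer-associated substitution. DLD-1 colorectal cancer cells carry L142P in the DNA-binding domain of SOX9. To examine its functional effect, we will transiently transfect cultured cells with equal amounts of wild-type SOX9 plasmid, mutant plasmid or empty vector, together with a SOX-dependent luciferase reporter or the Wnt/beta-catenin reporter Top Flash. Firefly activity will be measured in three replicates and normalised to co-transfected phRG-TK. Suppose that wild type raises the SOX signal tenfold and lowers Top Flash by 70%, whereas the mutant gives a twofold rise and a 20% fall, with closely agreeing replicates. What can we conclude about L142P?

A newly made SOX9 molecule must fold, enter the nucleus and persist long enough to act while luciferase accumulates. In the mutant, proline interrupts a helix of the HMG domain, so the molecule may bind DNA poorly, linger in the cytoplasm or be degraded sooner. Renilla corrects for delivery but sees none of these events.

Could unequal protein dose explain the result? Activation above baseline falls from nine units to one, requiring roughly ninefold less protein if the response is linear. Incidental transfection differences of that size are unlikely with matched plasmids, normalisation and agreeing replicates. Faster degradation is plausible, but would itself be a consequence of L142P, changing the mechanism without overturning the functional defect.

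An effect of SOX9 on Renilla is also an inadequate explanation, because a shifted denominator alone cannot raise one reporter and lower the other.

L142P therefore substantially impairs SOX9 function in these assays, leaving about 11% of wild-type activation above baseline and about 29% of its Wnt inhibition. An immunoblot, nuclear staining and a DNA-binding assay would distinguish reduced abundance or nuclear access from lower activity per molecule, and are needed before attributing the loss specifically to DNA binding.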